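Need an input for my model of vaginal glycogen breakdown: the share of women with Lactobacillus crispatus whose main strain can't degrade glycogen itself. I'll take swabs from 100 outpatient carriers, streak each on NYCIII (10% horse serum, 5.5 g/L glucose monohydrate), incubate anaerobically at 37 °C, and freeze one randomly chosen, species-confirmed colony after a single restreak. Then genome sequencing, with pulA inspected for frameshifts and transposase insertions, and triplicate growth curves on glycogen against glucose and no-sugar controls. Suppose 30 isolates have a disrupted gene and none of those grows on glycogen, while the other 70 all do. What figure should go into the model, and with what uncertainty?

Genotype and phenotype agree in all 100 isolates, so classification is sound. The remaining question is whether the isolates represent what was on the swabs, or whether culture could have favoured pulA mutants.

To turn a rare variant into 30% of picks, the mutants would need a very large advantage in forming colonies. NYCIII supplies ample glucose, so neither type needs PulA to grow. Direct streaking also lets each founder form its own colony, with no serial broth passage in which a small growth advantage could compound, and the pick is random. Mutations arising during two rounds of plating would normally remain a tiny minority within a colony. Culture enrichment is therefore not a credible source of this result, and no correction is needed.

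A random colony samples strains roughly in proportion to their abundance, so it will usually be the main strain. Occasional minority picks in mixed carriers can go in either direction.

With one isolate per woman, there are 100 independent observations. The binomial standard error is the square root of 0.3 × 0.7 / 100, or about 4.6 percentage points.

I'll enter 30% of L. crispatus carriers, with a 95% Wilson interval of about 22% to 40%, for populations like these outpatients. To propagate the uncertainty through the model, I'll draw from Beta(31, 71).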